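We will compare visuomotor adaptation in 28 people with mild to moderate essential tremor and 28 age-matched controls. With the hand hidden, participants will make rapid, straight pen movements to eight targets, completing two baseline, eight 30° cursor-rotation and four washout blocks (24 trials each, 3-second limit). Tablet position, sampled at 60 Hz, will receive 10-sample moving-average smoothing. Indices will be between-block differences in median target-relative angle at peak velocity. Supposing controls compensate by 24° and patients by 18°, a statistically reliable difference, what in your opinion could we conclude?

Direction at peak velocity in a rapid reach mostly reflects the planned movement, before much visual correction, so it is a suitable measure of adaptation. The natural question is whether tremor itself could make patients appear to compensate less.

To do so, it would have to shift their median angle by about 6° in a consistent direction, and do so during rotation but not at baseline. Tremor oscillates, and its phase will vary across trials and eight target directions, so it should mainly add scatter. The smoothing window also spans about 167 ms, which cancels a 6 Hz oscillation and substantially reduces the rest of the usual 4–12 Hz range. Medians over 24 trials limit the influence of stray reaches, and subtracting baseline removes stable directional bias. Tremor in the trace is therefore an implausible source of the difference.

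The washout blocks will help describe the deficit. Smaller aftereffects in patients would point to weaker implicit recalibration, whereas similar aftereffects would suggest a difference in deliberate re-aiming. Impaired adaptation would fit cerebellar involvement in essential tremor, although behaviour alone does not locate the cause.

You could conclude that people with mild to moderate essential tremor adapt to the rotation, but less than age-matched controls over the same practice, compensating for about 60% of it compared with 80%.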